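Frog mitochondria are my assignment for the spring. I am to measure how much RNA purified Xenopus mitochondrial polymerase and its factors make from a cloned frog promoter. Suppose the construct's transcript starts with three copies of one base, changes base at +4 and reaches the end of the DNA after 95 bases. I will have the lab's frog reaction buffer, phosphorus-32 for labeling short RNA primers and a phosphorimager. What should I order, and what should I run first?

I should compare three primers with all four nucleotides present before committing to one. I need the dinucleotide matching +1 to +2, the trimer matching +1 to +3 and the shifted trimer matching +2 to +4.

It is tempting just to avoid the trimer of identical bases, since it looks liable to slide. But with purified human proteins at the light-strand promoter, given one nucleotide, that trimer primes efficiently. There the dinucleotide slips or forms a dead end, and the shifted trimer primes poorly. If my complete frog reactions behave similarly, the cautious-looking choice would make a healthy enzyme seem feeble. The human pattern isn't an established rule for other polymerases, so my own gel has to decide.

First, I will label each primer at its 5′ end and put equal amounts into separate tubes. Each tube gets the same template, buffer and four nucleotides. I can borrow starting concentrations from the human assay, which uses 10 µM primer, 100 nM DNA and 500 µM of each nucleotide.

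Next, I will add identical amounts of the frog proteins, polymerase last, and incubate for 10 minutes at our usual temperature. I will stop the reactions and run a denaturing gel, keeping the unextended primers on it.

Then I will count the full-length bands, expecting 95 bases from the first two primers and 94 from the shifted one. Each yield is the total primer concentration multiplied by full-length counts and divided by all counts in that lane. This measures primed RNA only.

Should all three lanes lack full-length product, I will recheck the start site and run a reaction without primer, using a labeled nucleotide. If the yields are similar, I will keep whichever primer is handiest. If they differ, I will adopt the one that gives the most RNA of the correct length.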